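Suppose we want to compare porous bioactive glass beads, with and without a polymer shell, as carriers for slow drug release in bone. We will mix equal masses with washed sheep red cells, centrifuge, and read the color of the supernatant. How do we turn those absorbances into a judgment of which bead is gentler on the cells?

Blank-corrected absorbance tracks hemoglobin released up to time t, provided the beads don't adsorb it. Untreated cells give the background N(t), and water-lysed cells give the maximum P(t). A sample reading S(t) therefore yields:

H(t) = 100 × [S(t) − N(t)]/[P(t) − N(t)]

Nothing in H(1 hour) fixes H(24 hours). Some porous ceramic scaffolds agree early and diverge widely later, which is reason to check these beads. Measure separate triplicates at both times, each with its own N, P and blanks. Confirm that the beads leave dilute lysate's signal unchanged over a day, counting intact cells otherwise, and compare them at 24 hours.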